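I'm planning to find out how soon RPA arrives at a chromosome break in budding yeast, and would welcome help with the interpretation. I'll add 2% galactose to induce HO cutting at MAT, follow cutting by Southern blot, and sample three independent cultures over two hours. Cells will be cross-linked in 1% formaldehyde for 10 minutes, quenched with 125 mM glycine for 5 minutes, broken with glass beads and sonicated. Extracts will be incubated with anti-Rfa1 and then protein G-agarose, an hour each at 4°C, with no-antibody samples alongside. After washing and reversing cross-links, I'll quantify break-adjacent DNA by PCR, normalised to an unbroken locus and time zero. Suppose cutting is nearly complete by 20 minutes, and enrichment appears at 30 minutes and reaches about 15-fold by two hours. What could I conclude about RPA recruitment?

You could conclude that RPA is detectable beside the break by 30 minutes after induction, within roughly 10 minutes of cutting being nearly complete, and that it keeps accumulating over two hours.

The Southern blot lets you separate the time needed to make the break from the time needed to recruit RPA. The no-antibody samples, unbroken locus and time-zero normalisation together show that the signal depends on the antibody and arises at the cut site, assuming the three cultures agree.

Treat the timing as approximate. Cells are cut at different moments during the first 20 minutes, fixation takes several minutes, and the first few RPA molecules may bind below your detection limit. Thirty minutes therefore marks when binding becomes measurable, and it may begin somewhat sooner.

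Because RPA binds single-stranded DNA, the rise to 15-fold fits 5′ resection exposing longer tracts in more cells. That figure is a population average of relative occupancy. Overall, the result supports prompt RPA loading as the ends are resected.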